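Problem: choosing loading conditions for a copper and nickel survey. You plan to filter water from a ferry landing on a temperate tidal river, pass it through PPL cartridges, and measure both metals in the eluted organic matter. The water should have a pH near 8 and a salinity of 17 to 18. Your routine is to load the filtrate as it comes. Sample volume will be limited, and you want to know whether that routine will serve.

Diagnosis: Loading untreated filtrate does cost yield in fresh temperate river water. There, lowering the pH to 2 roughly doubles the copper and nickel recovered on PPL, and raises cobalt and chromium by more. Better retention of protonated organic ligands is probably part of the reason.

A salinity of 17 to 18, however, puts your landing in mid-estuarine water. In such water, natural pH recovers as much copper and nickel as pH 2, or more. Salt may be responsible for the difference, though organic matter sources and metal levels also change toward the sea. Your choice is the same whichever matters. Acid would offer no extra yield of these two metals and could break up acid-labile complexes.

When to revisit: Reconsider if you add cobalt, which still favours acid in the estuary, or add freshwater stations upstream. For stations in seawater, compare both pH values first.

Action: Carry procedural blanks through the extraction, and report copper and nickel as extractable by PPL at natural pH. Keep your routine and load the filtrate unadjusted.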